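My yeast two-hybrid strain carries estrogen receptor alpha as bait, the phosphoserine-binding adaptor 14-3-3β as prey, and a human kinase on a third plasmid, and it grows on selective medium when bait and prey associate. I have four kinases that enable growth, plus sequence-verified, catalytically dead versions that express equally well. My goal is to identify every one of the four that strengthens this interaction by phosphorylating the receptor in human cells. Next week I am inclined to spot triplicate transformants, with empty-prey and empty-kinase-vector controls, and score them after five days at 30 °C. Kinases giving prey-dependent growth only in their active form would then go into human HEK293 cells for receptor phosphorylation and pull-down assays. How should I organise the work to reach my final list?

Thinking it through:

A spot of growth after five days tells me that enough reporter was made to cross a threshold. That implies bait and prey came together, but says little about how. The plan then treats growth with a dead kinase as evidence that the active version does not work by phosphorylation, and I need to check that, because a kinase discarded here never gets another test.

Could poor expression or an unintended mutation confuse the comparison? The dead versions are sequence-verified and equally expressed, so I can set that aside. A kinase might make the receptor activate transcription by itself, but the empty-prey control would reveal this. It might instead phosphorylate 14-3-3β or a yeast protein, giving a misleading positive, but that candidate would still face the human assays, where the error can be corrected.

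What if both versions support growth? A dead kinase usually retains its binding surfaces, and many kinases bind 14-3-3 proteins as well as their own substrates. It could therefore bridge receptor and adaptor. The active version could form the same bridge and also phosphorylate the receptor, strengthening the interaction further. If bridging alone gives full growth by day five, the spots would look identical and a true hit would be rejected. Triplicates would simply repeat that outcome, and both empty-vector controls would look clean. In human cells, with different concentrations and competing partners, phosphorylation might be the contribution that matters. I cannot say that any of these four behaves this way, but I am confident the yeast test cannot exclude it, and filtering saves very little work.

I would take all four kinases into HEK293 cells, each alongside its dead version and empty vector, and treat the yeast results as supporting information only. Measure receptor phosphorylation and quantitative 14-3-3β pull-down, then repeat with the responsive receptor sites mutated to alanine. List every kinase whose activity raises both signals and whose extra binding depends on those sites, however its dead version behaved in yeast.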